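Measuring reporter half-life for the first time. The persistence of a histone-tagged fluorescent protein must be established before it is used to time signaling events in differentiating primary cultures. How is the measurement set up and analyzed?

Use a pulse-chase, stopping new synthesis and separating protein loss from dilution by division.

- Shut off expression with a doxycycline switch or pathway inhibitor. Start timing once reporter mRNA has fallen and fluorescence has peaked. Avoid cycloheximide, which is too toxic for a chase lasting days.
- Add a division dye and sample at 0, 12, 24, 48, 72 and 96 hours in three independent preparations, including viability and differentiation markers, reporter-negative cells and calibration beads.
- Subtract autofluorescence, multiply each generation's signal by 2 raised to its division number, and fit the natural log against time. Half-life is 0.693 divided by the decay rate.

Fit each differentiation state separately, since histone turnover can change. If the corrected signal barely falls, report a lower bound and use a destabilized reporter for fine timing.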